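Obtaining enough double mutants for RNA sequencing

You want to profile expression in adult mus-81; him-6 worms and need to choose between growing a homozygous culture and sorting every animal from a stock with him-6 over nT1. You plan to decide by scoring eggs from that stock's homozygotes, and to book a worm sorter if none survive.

Likely problem: This test will make a culturable strain look inviable. The genotype leaves no viable progeny when taken from nT1 stocks, possibly through an effect of nT1 itself, yet hatches about 15–20% of its eggs when taken from hT2 stocks. Larger counts will not reveal this.

Action: Record the zero for the nT1 stock only. Outcross each mutation at least four times and build mus-81/hT2; him-6 with GFP-marked hT2. Score eggs from non-green daughters of green mothers, and confirm propagation over several generations. Hold off booking the sorter, and expand the rebuilt line first.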